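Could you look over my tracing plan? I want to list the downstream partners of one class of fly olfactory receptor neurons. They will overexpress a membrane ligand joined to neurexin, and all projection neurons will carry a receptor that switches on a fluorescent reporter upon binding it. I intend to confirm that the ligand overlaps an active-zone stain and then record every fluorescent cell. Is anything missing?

Overlap with active zones is the customary validation, but a neurexin fusion can show it and still label the wrong glomeruli, probably via ligand away from synapses. Labs get differing results, so test yours beside synaptobrevin and syndecan fusions, which confine uniglomerular labeling to donor glomeruli but miss some partners. Count labeled uniglomerular neurons inside and outside your glomerulus in 10–20 lobes per ligand, including driverless controls. If yours finds known partners with outside counts at background, keep it. Otherwise, switch to an alternative that passes.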